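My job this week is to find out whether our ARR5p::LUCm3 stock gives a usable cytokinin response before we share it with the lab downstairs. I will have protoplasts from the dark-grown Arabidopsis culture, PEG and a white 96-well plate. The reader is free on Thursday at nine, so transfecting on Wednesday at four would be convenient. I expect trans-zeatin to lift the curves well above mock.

Wednesday at four to Thursday at nine is seventeen hours, and that gap is the problem. Left overnight, these cells give plenty of light from this reporter, but most of its response relative to background disappears. I could end up condemning a perfectly good plasmid. Six hours will give me fewer counts and a clearer answer, so the booking has to move.

I'll do two independent transfections per condition on Wednesday morning, at about 25°C, and finish washing by ten. One condition gets reporter plus empty vector. The other gets reporter plus a type-B response regulator, with the same total DNA, since additional plasmid depresses the signal. I need that positive control because the reporter alone is weak even when the timing is right. It should boost hormone-specific activity somewhere around 2- to 30-fold, and it may double the background too.

The cells will rest until four. I'll then split each transfection into two mock and two treatment wells, making four of each per condition, and bring D-luciferin to 200 µM. An hour of readings at 5-minute intervals will tell me whether the pairs match. At five I'll add trans-zeatin to 1 µM, or mock, restart at once, and let the reader run for up to 10 hours.

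For each well I want the area under the curve from treatment onward. Treated area over mock area is fold induction, and treated area less mock area is hormone-specific activity. I'll send both downstairs.

Should nothing rise, qPCR of native ARR7 shortly after hormone will separate unresponsive cells from a reporter problem, though it won't explain the latter.

I'm giving up the Thursday slot and reserving Wednesday from four.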